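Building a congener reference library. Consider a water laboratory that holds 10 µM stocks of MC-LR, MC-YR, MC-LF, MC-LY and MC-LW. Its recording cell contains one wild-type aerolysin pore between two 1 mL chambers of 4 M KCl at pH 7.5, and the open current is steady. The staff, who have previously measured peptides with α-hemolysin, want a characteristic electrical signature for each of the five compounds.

The quality of the library depends chiefly on keeping the loading low. For separate recordings, add 5 µL of MC-LR, MC-YR or MC-LF stock to cis, giving about 50 nM. Add no more than 2.5 µL of MC-LY or MC-LW, giving about 25 nM. Apply 160 mV throughout, because MC-LF, MC-LY and MC-LW reside too long at 100 mV to supply enough events.

Micromolar additions suited to α-hemolysin do not transfer to aerolysin, which combines efficient capture with long residence. Surplus analyte alters the signal itself, creating stepped blockades that frequently remain stuck. A low count is therefore ambiguous until the raw trace has been examined. Stepping or sticking calls for dilution and a voltage check. Clean, widely spaced events simply call for more time, and rates below one per second are usable.

Gather more than 500 events per congener from three or more pores, and take the Gaussian center of the percentage current reduction as its signature. The exact onset of overload is poorly defined, so test any higher loading with a concentration series.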